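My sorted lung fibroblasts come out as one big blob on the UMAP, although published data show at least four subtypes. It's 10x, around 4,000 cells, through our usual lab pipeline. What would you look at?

My first suspect is gene selection, because fibroblast subtypes differ subtly and a general pipeline can miss their markers. Start by plotting Npnt (alveolar), Pi16 (adventitial), Hhip (peribronchial) and Cthrc1 (injury-associated), assuming mouse, alongside UMI counts and Fos. The pattern should tell you which fix applies.

1. If markers are detected but scattered, check that they made your variable gene list. Remove contaminating cells, select about 2,000 genes afresh with SCTransform or binomial deviance, and rerun with 15 to 30 PCs, initially without integration.
2. If markers occupy different parts of the blob, the subtypes are already there. Try clustering resolutions from 0.4 to 1.2, since related fibroblasts needn't form separate islands.
3. If depth or Fos tracks the layout, technical variation is dominating. Remove poor cells and exclude dissociation, mitochondrial and ribosomal genes from PCA. Below roughly 1,000 genes per cell, sequence deeper if saturation is low.
4. If whole marker sets are missing, compare your prep with the paper's. A tight PDGFRA gate or mild digest can lose subtypes, and healthy lung has very few Cthrc1 cells.

Should it stay ambiguous, transfer labels from the published data with Seurat or SingleR. Your 4,000 cells should cover the major subtypes, so confident assignment to just one would send me back to the sort.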